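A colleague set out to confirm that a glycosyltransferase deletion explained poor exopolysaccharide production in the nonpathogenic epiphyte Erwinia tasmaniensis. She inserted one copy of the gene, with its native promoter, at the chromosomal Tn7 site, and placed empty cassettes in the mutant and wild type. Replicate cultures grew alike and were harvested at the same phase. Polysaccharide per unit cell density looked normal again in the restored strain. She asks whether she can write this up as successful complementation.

She should report the complementation as it stands. The comparison is appropriate, and it supports the conclusion that losing this gene caused the defect.

Extra care is needed when a glycosyltransferase is supplied from a multicopy inducible plasmid such as pBAD18. There, leakage may already provide enough enzyme, and standard induction can reduce polysaccharide so far that a correct gene appears to fail. That arrangement calls for treating uninduced cultures as a primary test and inducing the construct in the wild type to look for harm.

Her gene sits in the chromosome as one copy under its own promoter. She has neither a high gene dosage nor an inducer driving excess expression, so an arabinose series and an overexpression control would add nothing to her claim.

She can calculate percent rescue in the ordinary way, as 100 × (C − M)/(W − M), using the normalized yields of the restored strain, the empty-cassette mutant and the empty-cassette wild type, respectively. The figure should show the variation among replicates, and the methods should describe the insertion.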